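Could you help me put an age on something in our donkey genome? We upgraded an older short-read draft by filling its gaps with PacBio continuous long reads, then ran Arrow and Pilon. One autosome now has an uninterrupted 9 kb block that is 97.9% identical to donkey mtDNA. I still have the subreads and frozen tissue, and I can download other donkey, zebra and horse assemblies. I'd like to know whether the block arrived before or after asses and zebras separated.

Spend your effort first on whether other assemblies also give 97.9%. Building and polishing a consensus may replace an old insert's bases with those of the far more numerous mitochondrial reads. The block stays in the right place, but 10% divergence can shrink to 2%, taking about four fifths off its apparent age. That explanation is unproven and high identity is often real, so check as follows.

1. Search for both nuclear flanks in the other equids, avoiding assemblies derived from your draft. Call the block absent only if the flanks meet. A gap tells you nothing.

2. Align each copy against two tandem copies of one donkey mitogenome, and set the identities side by side. Expect near equality. If other donkeys sit several points lower, distrust yours.

3. Settle any conflict, or lack of comparable copies, by reassembling from subreads that extend into unique flank. Flank-anchored amplicons also work. Without such support, say only that the identity is unverified and the block could be far older than it looks.

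4. Set limits from its distribution. Presence in zebras puts it before the split, while clean empty sites favour a later origin. Look at several genomes, because gene flow or one faulty assembly could fool you.

5. Date the confirmed sequence, dropping the control region and keeping alignments above 150 bp. If it exceeds 80% identity and is under roughly 10 million years old, infer the ancestral equid mitogenome. Take the sites that changed between that ancestor and the donkey, and find the share f where your block carries the donkey base. Multiply the ancestor's age by (1 − f). Overwritten bases bias this too. If it is older, divide its Kimura distance from mtDNA by Vmt + Vnuc. Use 2.2 × 10⁻⁹ per site per year for Vnuc. For Vmt, average distance/(2 × divergence time) over species pairs for that segment.

6. Compare the answer with your limits and with where the block branches in a mitochondrial tree. Quote a range, as these often disagree. If distant relatives share a seemingly young block, revisit its sequence.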